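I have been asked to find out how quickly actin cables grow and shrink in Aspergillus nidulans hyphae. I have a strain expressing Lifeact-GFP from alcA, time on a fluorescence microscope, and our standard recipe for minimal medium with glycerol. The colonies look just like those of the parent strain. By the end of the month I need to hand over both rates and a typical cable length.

My first decision is how much Lifeact to make, because it stabilizes the filaments I want to time. Glycerol only derepresses alcA, which sounds gentle, but I would still get cables elongating about six times too slowly and reaching triple their proper length. Healthy colonies cannot reassure me, since colony size stays normal.

I can get below the glycerol level by pairing the inducer with a little repressor. So I will grow overnight at 28°C in minimal medium with 2% threonine and 0.01% glucose, and film in it too. I must pipette carefully, because 0.1% glucose nearly erases the signal and leaving it out swells the tips. I will try a few nearby concentrations at fixed inoculum, volume and growth time, and keep the dimmest one I can track.

Frames every 100–200 ms for 30–60 s will give me length change over time for each phase, plus length before disassembly. I expect roughly 0.4–0.6 µm/s and 2–5 µm. Support for this recipe is thin, so I want a separate GFP-tropomyosin strain on glycerol as a check.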